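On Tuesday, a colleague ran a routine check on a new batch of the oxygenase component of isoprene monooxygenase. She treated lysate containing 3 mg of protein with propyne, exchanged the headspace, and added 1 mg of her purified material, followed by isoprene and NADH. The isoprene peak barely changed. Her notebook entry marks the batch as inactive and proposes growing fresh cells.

Keep the batch, because this assay could have missed perfectly good enzyme. She used about 0.33 mg per mg of lysate protein, beyond the 0.25 at which activity can already vanish. Overloading can reduce total turnover, most likely by spreading the lysate's limited partner proteins across too many oxygenase molecules.

She should repeat the check around 0.1 mg per mg, using 0.075, 0.15, 0.3 and 0.6 mg with the same amount of lysate, and compare each with treated lysate alone. That target is only loosely established and may shift between batches, so all four doses matter.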